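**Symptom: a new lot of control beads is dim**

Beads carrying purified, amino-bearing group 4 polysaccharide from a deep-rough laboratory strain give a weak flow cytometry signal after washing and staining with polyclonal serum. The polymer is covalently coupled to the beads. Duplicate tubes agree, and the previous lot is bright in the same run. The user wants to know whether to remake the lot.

**Action:** Treat this as a coating problem. On live deep-rough cells, the same polymer is loosely attached and can stain poorly unless fixed before washing. These beads hold it covalently, so washes cannot strip it and formalin has nothing to rescue. Read the low signal as less accessible antigen, since the bright older lot shows that the antibodies and instrument work. Confirm that both lots were stained at equal bead counts, then repeat the coupling with fresh reagents, checking polymer concentration and buffer pH. Stain the replacement as usual.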